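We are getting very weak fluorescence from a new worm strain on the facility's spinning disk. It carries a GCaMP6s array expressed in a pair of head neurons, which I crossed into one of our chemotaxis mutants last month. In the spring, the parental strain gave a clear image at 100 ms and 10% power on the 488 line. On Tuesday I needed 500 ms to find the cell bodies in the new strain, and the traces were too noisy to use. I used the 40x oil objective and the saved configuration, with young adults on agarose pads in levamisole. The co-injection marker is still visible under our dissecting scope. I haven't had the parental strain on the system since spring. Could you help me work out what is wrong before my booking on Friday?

My best bet is that the strain has changed, through a mosaic or partly silenced array, but a problem with the shared microscope is a close second because you have no control since spring. A visible co-injection marker shows that the array is present in the marker tissue, but says little about expression in your neurons.

The quickest test is to put parental and new young adults on one pad and compare about ten of each at 100 ms and 10% power, using background-subtracted counts. Any compound fluorescence scope will do for comparing strains before Friday. If the parent is also dim on the spinning disk compared with your spring files, clean the objective, use fresh oil, check the emission filter, binning and gain, and ask the facility to measure 488 power at the objective. Saved settings won't compensate for a fading laser or misaligned fiber.

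If only the new strain is dim, look at the spread. A mixture of bright and dark neurons suggests mosaicism, so single out five to ten bright animals and keep the best line that genotypes as homozygous mutant. If the array is integrated, check that it is homozygous by looking for the marker in all progeny. Uniform dimness could be silencing, which sometimes eases after a few well-fed generations at 25°C, if the mutant tolerates that.

The mutation itself could also reduce promoter activity or resting calcium, and GCaMP6s is very dim at low calcium. The AFD promoter gcy-8, for example, needs tax-2 and tax-4 for full expression, so check whether your promoter depends on your gene. Cross to wild-type males and examine the progeny. Restored brightness points toward a recessive mutant effect, which you can confirm by checking whether dimness follows the mutation in the next generation. You may then need longer exposures, a different promoter or a red reference in those cells. Otherwise, redo the cross from a bright parent. Keep and genotype dim animals too, since picking only bright ones may discard your homozygous mutants.

For Friday, pick L4s of both strains on Thursday. If the signal is still weak, 2×2 binning and 20 to 30% power may give usable traces, provided you check bleaching and image controls identically.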